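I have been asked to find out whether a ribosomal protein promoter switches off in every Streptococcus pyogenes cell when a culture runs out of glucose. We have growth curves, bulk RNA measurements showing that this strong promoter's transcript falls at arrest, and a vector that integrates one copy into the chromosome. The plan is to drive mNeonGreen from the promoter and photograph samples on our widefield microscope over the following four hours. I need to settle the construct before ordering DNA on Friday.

Plain mNeonGreen would linger long after shutdown, so I need an ssrA degradation tag. My E. coli habit is to pick ASV and regard LDD as a stable control. In S. pyogenes, though, ASV leaves single-copy mNeonGreen almost invisible by widefield, and I cannot watch a cell dim if I could barely see it beforehand. LDD costs only a little brightness and still loses about half its signal in three hours. That suits my window.

I will order codon-optimized mNeonGreen followed by the full S. pyogenes ssrA tag, with its last three residues changed to LDD, and a stop. Other endings can be made by PCR. Untagged and promoterless controls will go into the same site, since location affects expression.

I will grow the strains in low-autofluorescence, RPMI-based defined medium and begin with the 100× objective and roughly 300 ms exposures. Growing cells must clearly outshine the promoterless control before I go further.

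Next I will confirm spectinomycin susceptibility and give an exponential culture 100 µg/mL, alongside a water control. Background-subtracted fluorescence gives k = −ln(F(t)/F(0))/t, and the half-life is ln(2)/k.

For the experiment itself, I will sample during growth, at arrest and hourly afterward. If synthesis stops completely and decay stays exponential at the same rate, cells should lose about 20% by one hour, 50% by three and 60% by four. I should expect dimmer cells, with none going fully dark.

Degradation might slow during starvation, so I will repeat the translation block at arrest and compare treated and untreated single-cell distributions. Bright cells that persist equally in both would not show continued expression.

The evidence for this tag choice is narrow, and brightness was judged qualitatively, so my own checks matter. I should also warn the group that LDD cannot resolve differences of minutes.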